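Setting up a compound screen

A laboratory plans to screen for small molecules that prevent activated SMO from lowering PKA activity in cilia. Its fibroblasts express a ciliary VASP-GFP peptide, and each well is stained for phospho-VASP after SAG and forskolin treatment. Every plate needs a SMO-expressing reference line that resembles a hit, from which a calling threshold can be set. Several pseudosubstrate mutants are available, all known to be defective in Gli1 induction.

Measure each candidate's reporter signal against wild-type and Smo-null cells before adopting it as a reference. Failure to induce Gli1 does not qualify a line, because transcription and reporter suppression can come apart. The W622A/R632A/R633A mutant lacks the first and retains the second. A threshold based on it could sit near the wild-type signal, allowing ordinary noise to pass as hits.

The better starting candidate is A635S, which suppresses the reporter less effectively. Its new serine is thought to let PKA phosphorylate the pseudosubstrate and then let go. Keep null wells too, since A635S may not span the full range.

To qualify the lines, match ciliary SMO levels and apply 100 nM SAG for 24 hours, then 100 nM forskolin for 15 minutes. Adjust forskolin until the response is intermediate, and verify that H89 blocks it. Calculate phospho-VASP/GFP from locally background-corrected intensities, and record Gli1 separately.

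These mutants have not behaved uniformly across laboratories. Confirm the separation on independent pilot plates before fixing the threshold.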